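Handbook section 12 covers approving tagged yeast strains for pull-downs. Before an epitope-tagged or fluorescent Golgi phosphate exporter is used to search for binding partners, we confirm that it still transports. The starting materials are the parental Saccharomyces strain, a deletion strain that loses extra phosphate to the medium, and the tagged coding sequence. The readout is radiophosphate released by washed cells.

The customary test is to express the fusion from a strong promoter on a multicopy plasmid and expect release to drop. This can condemn a good construct. Surplus exporter can raise release as much as deletion does, probably because a small share reaches the plasma membrane. The strain may still grow normally and show mostly Golgi signal.

1. **Integrate the fusion under its own promoter in the deletion strain.** Keep at least two independent isolates and compare their transcript levels with the parent's. This step matters most, because rescue can only be judged cleanly at a normal dose.

2. Assay the parent, deletion, isolates and any multicopy strain together, so that all share the same conditions. Load with tracer, wash cold, and sample during a chase in unlabeled phosphate. Two hours of loading suits seedlings, so establish the time for yeast in a pilot.

3. Calculate medium counts / (medium counts + cell counts). This allows for unequal uptake.

4. Repeat with sulfate. Normal sulfate release makes general membrane damage unlikely.

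5. Image fluorescent strains at the same settings against a surface marker. Intense puncta easily distract from weak peripheral signal.

6. Compare brefeldin A with solvent to probe secretion. Ordinary yeast is poorly sensitive, so first confirm that the drug works in your background. Surface-mediated release should resist it better, but this is unproven and other trafficking is also affected.

7. Transform the parent with the multicopy construct or empty vector. Treat this as a separate gain-of-function experiment, since extra release here cannot reflect a missing gene. Some transporters will show no effect.

Approve the fusion when the integrated isolates release phosphate at the parental rate. Phosphate-specific loss with peripheral signal in a multicopy strain suggests active, misplaced protein, although it does not directly demonstrate transport at the surface.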